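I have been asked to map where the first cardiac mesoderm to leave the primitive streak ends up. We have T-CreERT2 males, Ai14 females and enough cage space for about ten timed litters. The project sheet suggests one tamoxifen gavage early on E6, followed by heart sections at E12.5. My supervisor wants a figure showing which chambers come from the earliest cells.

That gavage will stay active for at least a day, and T strengthens meanwhile, so late mesoderm could be labelled about three times more completely. Dosing a day before T appears would just give sparse label. I will instead dose successive litters later, extending through E7 plus 7 hours, and divide labelled area by total myocardial area for each chamber, comparing within hearts. Whichever chambers lose label first had progenitors that left first. The link to Cre abundance is correlative, so I will also compare oestrogen receptor staining between stages.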